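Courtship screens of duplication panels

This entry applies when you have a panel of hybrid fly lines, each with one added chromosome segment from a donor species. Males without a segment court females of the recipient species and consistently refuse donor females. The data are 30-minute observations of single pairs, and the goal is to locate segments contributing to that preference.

1. Try donor, F1 and recipient females in a pilot. Adopt F1 females if they bear the donor cue and are disfavored yet sometimes courted. One segment may change preference without making pure donors acceptable.

2. Verify that the whole donor chromosome flips the ranking. Otherwise, the substitute may not measure the species difference.

3. Assign about 80 males per line to F1 females and 80 to recipient females. A panel of around fifteen needs this many even for large effects.

4. Require courtship in three or more minutes, so that passing approaches do not count.

5. Calculate the F1 fraction minus the recipient fraction within each line. Flag positive values by Fisher's exact test, with Holm correction because many lines are tested.

6. Use fellow duplication lines as the baseline. Carriers can court far less than segment-free males, which makes that control misleading.

7. Challenge hits with pheromone-perfumed and solvent-treated recipient females, because evidence for this procedure is sparse.

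8. Record negatives as unresolved, since duplications cannot expose recessive donor alleles.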